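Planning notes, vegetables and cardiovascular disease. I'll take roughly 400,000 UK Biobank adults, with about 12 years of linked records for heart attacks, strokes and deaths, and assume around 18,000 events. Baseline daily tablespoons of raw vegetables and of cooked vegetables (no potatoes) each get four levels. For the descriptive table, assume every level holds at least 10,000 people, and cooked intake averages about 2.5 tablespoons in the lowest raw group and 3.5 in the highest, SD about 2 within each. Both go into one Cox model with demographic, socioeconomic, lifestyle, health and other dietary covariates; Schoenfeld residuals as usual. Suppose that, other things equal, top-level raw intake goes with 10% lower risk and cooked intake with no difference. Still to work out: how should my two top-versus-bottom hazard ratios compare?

Imagine we ended up with two misleading hazard ratios despite clean Schoenfeld residuals. One thing those residuals cannot see is raw and cooked intake tracking each other so closely that the model cannot separate them. We would need a correlation of around 0.8 or more for serious trouble.

Here, cooked intake shifts by only one tablespoon across the whole raw range, against a within-group SD of two. That implies a correlation of roughly 0.2 and a variance inflation factor near 1.04, widening the standard errors by about 2%. We have plenty of high and low cooked intake at each raw level, so both variables can stay in the model.

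We could also be misled by too few events in the extreme groups. At an event rate of 4.5%, two groups of just 10,000 would each supply about 450 events, giving a 95% interval of roughly 13% either way. With 50,000 in each, that shrinks to about 6%. This affects how clearly we see a 10% difference, but it doesn't shift the expected estimates.

We should therefore expect a top-versus-bottom hazard ratio near 0.90 for raw vegetables and near 1.00 for cooked, with the joint model separating them adequately. To say that the associations differ, we should test the contrast between the two coefficients directly.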